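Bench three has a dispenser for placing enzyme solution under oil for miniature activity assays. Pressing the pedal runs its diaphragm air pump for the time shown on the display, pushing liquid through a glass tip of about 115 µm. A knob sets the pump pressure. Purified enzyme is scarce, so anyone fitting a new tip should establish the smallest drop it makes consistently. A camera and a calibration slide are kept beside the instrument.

1. **Turn the pressure to maximum and select 10 ms.** This matters most. The pump must build enough pressure to overcome the meniscus, and low settings need longer pulses that roughly double the smallest reliable drop.
2. **Try the tip without a restrictor.** Steady-flow calculations can greatly exaggerate what a starting pump delivers.
3. **Photograph at least five drops beside the scale.** Their diameters give volumes through V = πd³/6, and replicates reveal scatter.
4. **Cut the time by 1–2 ms per round.** Once shots fail or vary sharply, go back one round, because that is your usable minimum.
5. **Explore longer times, then fit volume against time with an intercept.** Use only stable settings, since long pulses can also misbehave.
6. **Reduce pressure only for jetting or larger doses.** Timing becomes more forgiving, but the minimum rises.
7. **Confirm with new drops.** Roughly 25 nL with 15% scatter is plausible, although the evidence is slim and the explanation unconfirmed. Measure again after changing the tip, liquid or pressure.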